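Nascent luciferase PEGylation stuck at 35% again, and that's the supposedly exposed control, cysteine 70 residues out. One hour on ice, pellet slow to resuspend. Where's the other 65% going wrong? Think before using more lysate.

Exposed cysteines on nascent chains can plateau below half, at a level that depends on the construct, so 35% may be usable. Still, the pellet needs checking, since chains trapped in clumps could escape labelling and still dissolve in sample buffer. I have four possibilities, in this order.

1. The complexes are aggregated. I'll use the shortest spin that recovers them, let the pellet soften in buffer for 30 minutes on ice, pipette gently, and clear for five minutes at 15,000 g. Counting before and after shows how much was clumped.

2. The maleimide is being lost. Carried-over DTT consumes it, and it hydrolyses in water. I'll rinse the pellet, keep thiols out of the cushion, and use freshly dissolved reagent at 1 to 2 mM, pH 7.2.

3. The cysteine reacts slowly. Seventy residues clears the tunnel, but nascent luciferase can collapse or bind chaperones, so an hour on ice may not be the endpoint. Longer or warmer labelling, or a 500 mM potassium acetate wash with magnesium maintained, should help.

4. Some chains have no available thiol. Oxidation calls for reduction before the cushion, while shorter products that leave the cysteine buried need excluding from the quantification.

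One translation, or leftover complexes, can separate these. I'll keep one aliquot uncleared and label it as usual, then label cleared aliquots for one and four hours on ice and one hour at 25 °C. Two more get labelled in 1% SDS, one of them reduced and desalted first. Everything gets quenched with excess DTT and treated with RNase so that peptidyl-tRNA can't confuse the shift, with a no-PEG lane alongside.

If clearing helps, it was the pellet. If labelling keeps climbing with time or warmth, I stopped too early. If only SDS raises it substantially, the site is shielded. If it needs reduction and desalting, I have oxidation or thiol carryover, and if even that fails, I suspect the reagent or the band's identity.

For persistent clumping, I'll replace pelleting with gel filtration. If clean complexes stay near 35% and a buried cysteine gives only a few percent, I'll stop chasing the rest and read protection against each construct's own plateau. If shielding leaves too little contrast, I'll move the control cysteine into a flexible linker.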